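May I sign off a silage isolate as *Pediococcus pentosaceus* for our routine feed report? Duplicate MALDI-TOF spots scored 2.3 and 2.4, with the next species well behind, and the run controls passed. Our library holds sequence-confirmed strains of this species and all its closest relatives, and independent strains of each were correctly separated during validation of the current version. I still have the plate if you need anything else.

Yes, report *Pediococcus pentosaceus*. A high score can mislead when a close sister species is missing from the library, because its shared peaks then match the familiar species unopposed. Your library includes the closest relatives and has been shown to distinguish them, so they competed for this match and clearly lost. Sequencing is unnecessary for this report. Record the scores and library version as usual. Performance is mixed across laboratories, which makes your own validation the evidence that counts, so check that the separation still holds whenever the library changes.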